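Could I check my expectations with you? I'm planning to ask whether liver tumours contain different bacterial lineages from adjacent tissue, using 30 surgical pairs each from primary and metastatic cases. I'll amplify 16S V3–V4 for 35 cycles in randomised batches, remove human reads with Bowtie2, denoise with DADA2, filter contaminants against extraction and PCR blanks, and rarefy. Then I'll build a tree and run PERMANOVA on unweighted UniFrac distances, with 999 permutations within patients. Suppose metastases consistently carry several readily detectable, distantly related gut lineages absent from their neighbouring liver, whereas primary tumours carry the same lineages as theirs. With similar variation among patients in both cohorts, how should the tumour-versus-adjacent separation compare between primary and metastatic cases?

Unweighted UniFrac measures the fraction of phylogenetic branch length found in only one of two samples. Several distantly related lineages confined to metastases add substantial unique branch length, and because they recur across patients, they shift the tumours in a consistent direction. Permuting within patients tests that shift. Primary tumours sharing their neighbours' lineages should differ only through sampling and detection noise, even if abundances change somewhat.

Low bacterial biomass is the main potential source of a false or hidden signal. At 35 cycles, reagent DNA and off-target human products can contribute many reads, while sporadic detection of rare taxa inflates unweighted distances. However, human reads are removed, contaminants are filtered against blanks, and randomised batches make residual contamination unlikely to track tumour tissue in just one cohort. Rarefaction could discard marginal lineages, but these are stipulated to be readily detectable. Leftover noise would have to swamp several consistent, long branches to erase the effect, and is more likely simply to reduce the variance explained. Without a real lineage difference, it would produce scattered, overlapping groups.

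The choice of metric could also matter. Weighted UniFrac might show less separation if the extra lineages are minor community members, and Bray-Curtis might separate primary tumours through abundance changes alone. Those metrics answer different questions, however. The question here concerns which lineages are present, which is what unweighted UniFrac measures.

The metastatic pairs should therefore show clearer tumour-versus-adjacent separation, with a larger PERMANOVA R² and pseudo-F and probably a small p-value, whose minimum is 0.001 with 999 permutations. Primary pairs should largely overlap, with a tissue effect near chance level. Equal cohort sizes and similar variation among patients make the effect sizes reasonably comparable, although the metastatic R² may still be modest in absolute terms.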